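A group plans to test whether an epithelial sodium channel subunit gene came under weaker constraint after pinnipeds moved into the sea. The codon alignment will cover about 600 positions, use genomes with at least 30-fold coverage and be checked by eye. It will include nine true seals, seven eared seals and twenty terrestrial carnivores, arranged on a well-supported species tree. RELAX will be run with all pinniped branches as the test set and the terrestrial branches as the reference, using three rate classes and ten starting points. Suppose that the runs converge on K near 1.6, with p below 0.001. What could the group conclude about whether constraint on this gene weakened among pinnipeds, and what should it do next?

We should start with what K does. RELAX raises each reference omega to the power K on the test branches, so values below one pull the classes towards neutrality and values above one push them away. At face value, 1.6 means intensified selection.

Could that be a fitting accident? Agreement across ten starts makes a poor optimum unlikely. Good coverage, an inspected alignment and a sound tree also leave little room for ordinary sequence or topology errors.

But what reaches the model? A codon alignment has to be in frame and free of stops, so frameshifts and premature stops are usually masked or removed. We could have a tidy alignment containing dead genes, and nothing stated tells us that the reading frames are intact. Loss is implausible for the essential alpha, beta and gamma subunits, but delta is dispensable in some mammals, and we haven't been told which this is.

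Then we give true seals, eared seals and their ancestral branches one shared K. If one family kept the gene under strong or positive selection while the other let it decay, that single number could still exceed one. The fit might also be driven by a small class with omega above one, even while constraint slips elsewhere. The small p-value cannot exclude either possibility, since it only compares a shared K with K equal to one.

So we could conclude that the pooled test favours intensification and gives no support for relaxation across pinnipeds as a whole. We could not conclude that constraint held in every lineage, or that the gene adapted to the sea. We can be confident of that limit, though hidden relaxation remains only a possibility.

Next we should check each species' unedited gene for stops, frameshifts, broken splice sites and missing exons, confirming any in the reads. Then we should rerun RELAX for each family against the terrestrial branches, leaving the other unclassified and reading the fitted omega classes alongside K.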